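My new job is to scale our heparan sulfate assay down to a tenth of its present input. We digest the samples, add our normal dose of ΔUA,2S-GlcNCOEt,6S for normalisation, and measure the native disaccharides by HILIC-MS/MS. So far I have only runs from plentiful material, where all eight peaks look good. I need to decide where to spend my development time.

Most people would start by tuning for the delicate trisulfated disaccharide. But our internal standard will stay constant as input drops, and its background could swamp its near twin, ΔUA,2S-GlcNAc,6S, first. Better ion transmission would boost that background too.

I will begin by injecting the standard alone, in replicate at several concentrations, and reading every analyte channel. A peak that grows with the dose implicates the spike, so I would use less or try another lot. Anything indistinguishable from the matching blank counts as not detected. Empty channels would send me back to tuning.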